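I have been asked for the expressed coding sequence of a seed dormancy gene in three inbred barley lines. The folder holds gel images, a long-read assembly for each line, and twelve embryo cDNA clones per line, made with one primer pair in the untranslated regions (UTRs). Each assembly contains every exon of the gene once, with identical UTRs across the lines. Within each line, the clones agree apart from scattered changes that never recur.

Could my primer have chosen the majority? That can happen, even in inbred lines, when duplicated first exons with different 5′ UTRs splice onto shared exons and amplify unequally. With unknown genomes, I would use two non-overlapping forward primers from the start and trace disagreements to genomic copies.

Here, though, each line's own assembly shows one copy of every exon, and the UTRs match. There is no second copy for my primer to miss. One pair is enough, so I will check each majority sequence against its assembly and report it.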